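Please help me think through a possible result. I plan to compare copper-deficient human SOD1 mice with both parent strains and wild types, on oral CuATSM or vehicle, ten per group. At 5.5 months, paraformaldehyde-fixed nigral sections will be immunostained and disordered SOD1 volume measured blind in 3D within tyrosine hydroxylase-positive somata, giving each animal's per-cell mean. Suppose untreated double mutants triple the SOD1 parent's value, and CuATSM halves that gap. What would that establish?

Provided the differences hold statistically across animals, it would establish that the copper-deficient genotype increases disordered SOD1 burden per surviving nigral dopamine neuron, and that CuATSM partly reduces it. With the SOD1 parent set at 1, double mutants fall from 3 to 2, removing half the excess and one third of the total.

Unequal neuron survival would distort a volume summed over the region, but you are averaging within individual somata, so having more or fewer neurons does not itself change the value. Blinding, vehicle controls and both parent strains support the comparison. Together, the genetic effect and partial rescue would support copper availability as a contributor to SOD1 misfolding in these cells.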